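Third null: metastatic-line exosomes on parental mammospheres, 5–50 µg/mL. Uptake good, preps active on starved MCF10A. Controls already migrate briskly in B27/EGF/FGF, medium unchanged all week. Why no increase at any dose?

My best bet is a ceiling effect. EGF and FGF, plus the insulin in B27, already drive the pathways your exosomes probably stimulate, whereas starved MCF10A have room to respond. Next comes the unchanged medium, where a week of the spheres' own vesicles and secreted factors could mask your addition, and a single dose would fade. The third possibility is that parental cells take up these exosomes without responding.

One plate should start to separate these. Wash size-matched spheres and rest them overnight without EGF and FGF, ideally in insulin-free B27. Then compare fresh complete medium, a tenth of the usual growth factors, and none, each with vehicle or 20 µg/mL exosomes. Use about ten spheres per condition on your usual coating, replace medium and exosomes daily, and measure outgrowth relative to starting size at 6, 12, 24 and 48 hours. Run starved MCF10A alongside to confirm that aliquot's activity.

Look at the vehicle wells first, because you want healthy spheres moving at about half their usual rate or less. An exosome effect only in reduced growth factors points to the ceiling. If it also appears in refreshed complete medium, the problem was conditioning or timing. If controls stay brisk without growth factors, suspect autocrine or matrix-driven migration, and try less coating and fewer spheres in a larger volume. Check viability and cell number too, since better survival can look like migration.

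Washed spheres keep secreting, so also test whether suppressing their own exosomes unmasks a response. Titrate GW4869 around 10 to 20 µM, confirming that release per cell falls and viability holds. Then keep spheres in inhibitor or matched DMSO, each with and without exosomes. Rescue would show that yours support migration when the spheres' supply is low. Slowing without rescue could be off-target.

Should the spheres dislike growth factor withdrawal, pretreat them with exosomes for 48 hours, dissociate, and run an overnight transwell with equal viable cell numbers towards a weak attractant such as 1% EV-depleted serum.

If growth factors raise migration from a low baseline but three independent preps don't, even with secretion suppressed, accept the null and try invasion through collagen or Matrigel. I wouldn't go above 50 µg/mL, where contaminants make any effect hard to interpret.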